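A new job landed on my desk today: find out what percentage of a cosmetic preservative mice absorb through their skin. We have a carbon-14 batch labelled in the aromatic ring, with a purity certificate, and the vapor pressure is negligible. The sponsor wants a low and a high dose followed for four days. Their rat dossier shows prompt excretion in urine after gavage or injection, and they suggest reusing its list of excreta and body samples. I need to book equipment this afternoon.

A sum of recovered carbon-14 measures absorption only if it covers every exit from the body, and the lungs are one of them. Vapor pressure tells me about the parent compound and nothing about its conversion to CO₂. A ring label is no guarantee either.

So I cannot reuse the rat list. Mice can exhale label that rats hardly exhale at all, and after a small dermal dose I could overlook about a quarter of what went in. A quick oral mouse pilot would not settle it, because the dermal loss can be larger. I will trap air at both doses, and would only give that up after a matching four-day dermal pilot showed negligible exhalation.

I need sealed glass metabolism chambers with continuous airflow and urine and feces separation, one per mouse, plus site guards against grooming. Each outlet gets four traps on ice: two of isopropanol for volatile organics, then two of 1 N sodium hydroxide for CO₂. I will swap them at 4, 8, 12 and 24 hours and daily afterward. Counting each bottle alone will reveal breakthrough into a backup, in which case I will swap sooner.

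My absorbed total will be urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed skin from the site gets its own line as potentially absorbable.

I want 90–110% recovery, but that alone will not reassure me. If most of the dose washes off, a small gap could rival everything absorbed, so I will compare the two. I will also dose an empty chamber to test for evaporation, verify CO₂ as barium carbonate, and set the trapped percentage against the certificate's impurity level.

The one-quarter figure is shaky, and I do not know whether route, dose or duration drives it. My own traps will show what applies here.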